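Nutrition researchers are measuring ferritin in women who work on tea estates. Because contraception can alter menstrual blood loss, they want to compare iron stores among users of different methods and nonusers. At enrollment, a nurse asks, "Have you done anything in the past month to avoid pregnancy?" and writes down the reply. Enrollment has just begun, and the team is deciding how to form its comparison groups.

**1. The usual approach groups women by their volunteered replies. What is wrong with it?**

It can leave hormonal users among the nonusers, blurring ferritin differences. Naming methods uncovers substantial modern use, and in some settings doubles reports of implants and injectables.

**2. What should the nurse do?**

She should record the spontaneous reply, then describe and ask about every remaining method for that same month, recording these answers separately. Every woman gets these prompts, whatever she first said. Since results vary between research teams and overreporting is possible, the researchers should pilot the prompts on each estate, compare nurses and request insertion or injection dates.

**3. Won't the additions mostly be withdrawal and periodic abstinence?**

Do not assume so. Calculate the changes in the shares using modern only (ΔM), traditional only (ΔT) and both (ΔC). The modern gain, ΔM + ΔC, usually exceeds ΔT, the traditional gain when each woman counts under her most effective method. It can also rival ΔT + ΔC, the gain when all use counts.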